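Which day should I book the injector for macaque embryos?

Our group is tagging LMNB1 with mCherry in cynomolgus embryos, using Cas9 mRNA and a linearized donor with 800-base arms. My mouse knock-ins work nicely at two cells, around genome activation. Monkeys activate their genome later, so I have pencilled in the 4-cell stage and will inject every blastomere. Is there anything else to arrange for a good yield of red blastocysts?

Book it for the day of fertilization. In cynomolgus embryos, expect knock-in to drop sharply after the first cleavage and again after the second. Moving closer to genome activation does not recover the benefit you see in mice.

Injecting every blastomere is no guarantee either. With n independent cells and per-cell success p, the positive fraction is 1 − (1 − p)^n, and p can fall enough to outweigh the extra cells.

Watch for two pronuclei from about six hours after sperm injection, then inject 1–3 pl containing 100 ng/µl each of Cas9 mRNA and donor, plus 50 ng/µl sgRNA. To raise the yield, include 100 ng/µl CasRx mRNA and three or four guides against POLQ transcripts, each at 50 ng/µl. This temporarily weakens an end-joining pathway that competes for your cut.

Give sibling embryos control guides over at least three rounds, measure POLQ by quantitative RT-PCR, and compare red blastocysts per embryo injected. Verify both junctions by sequencing. The timing advice rests on little evidence across loci, so if you try a later stage, include a concurrent zygote group.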